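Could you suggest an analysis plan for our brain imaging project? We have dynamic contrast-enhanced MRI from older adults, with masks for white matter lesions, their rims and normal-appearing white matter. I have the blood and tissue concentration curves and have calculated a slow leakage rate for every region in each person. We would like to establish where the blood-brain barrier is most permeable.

Your leakage rate, the Patlak slope PS, combines permeability with vessel surface, so ranking regions cannot settle that. Extract the intercept, plasma volume (vp), too. Fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then repeat without vp. Report regional vp, its effect and both sets of contrasts with confidence intervals.

Check whether vp rises or falls in lesions and rims, since labs disagree. An increase surviving adjustment suggests greater permeability. One that vanishes cannot exclude it, because fewer, wider vessels hold more plasma per unit surface.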